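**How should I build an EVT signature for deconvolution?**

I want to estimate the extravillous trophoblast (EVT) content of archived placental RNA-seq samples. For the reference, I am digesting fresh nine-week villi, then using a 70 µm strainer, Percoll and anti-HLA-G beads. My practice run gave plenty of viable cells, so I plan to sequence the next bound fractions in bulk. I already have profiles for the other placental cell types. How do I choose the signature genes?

**Best answer**

Clean up the reference material before choosing genes. Multinucleated syncytiotrophoblast fragments can survive straining and Percoll, stain weakly for HLA-G and end up in your bound fraction. Each carries several cells' worth of RNA. If you lyse everything, your EVT reference will be partly syncytial, and the model may assign syncytial RNA in your archive to EVTs.

Keep the eluate cold and view a Hoechst-stained aliquot under a microscope. EVTs are small and have one nucleus, whereas fragments span roughly 25–80 µm and hold several nuclei in one cytoplasm. Spread the suspension thinly in a dish and remove the large bodies with a micropipette, saving some for sequencing. Recount, aiming for no fragments in 600 objects, then wash and lyse. Evidence on how much carryover to expect is thin, so count every preparation.

Now choose genes that are high in the cleaned EVTs and low in both the saved fragments and your other references. HLA-G and MMP2 should be high, with CGB genes far below their level in the fragments.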